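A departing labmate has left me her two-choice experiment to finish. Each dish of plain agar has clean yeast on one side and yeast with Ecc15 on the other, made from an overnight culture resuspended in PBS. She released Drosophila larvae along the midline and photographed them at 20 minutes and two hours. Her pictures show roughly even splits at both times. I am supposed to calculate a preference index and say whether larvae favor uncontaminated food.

Above all, I must put the patches on nutrient agar and let them rest there before any larvae go in. Her bacteria were in stationary phase, and such cells apparently need fresh nutrients before they repel larvae. Being mixed into yeast is not sufficient. On plain agar, her larvae may have been choosing between two equally acceptable meals, and no index can correct that.

Here is what I will do.

1. I will pour Lennox LB agar, with 10 g tryptone, 5 g yeast extract, 5 g NaCl and 15 g agar per liter.
2. I will bring overnight Ecc15 to OD600 200 in PBS and work 100 µL into 0.5 g of yeast, about 500 µL. The nominal density is 200 × 100 ÷ 500 = 40, within the fast-acting range of 20–40. The clean yeast gets PBS alone.
3. I will place 100 µL of each paste on opposite sides and wait 30 minutes at room temperature. That is long enough, though it is not a known minimum.
4. I will release at least 40 rinsed second instars midway and keep the dishes dark.
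5. I will count at 20, 60, 120 and 150 minutes. Larvae enter contaminated food before rejecting it, so an early tie means little.
6. I will calculate (number on clean − number on contaminated) ÷ number on either patch, and record those on neither separately.
7. I will run three dishes per condition in each of three independent experiments, alternating sides.

For controls on LB, I will pair clean yeast with itself, with heat-killed Ecc15 and with harmless E. coli at matched density. None should drive larvae away. Colony counts would tell me only that the cells are alive.

Nobody has identified the cue, and the role of metabolism is inferred. I will therefore check the surface effect myself by running the same pastes on LB and plain agar together. If preference develops only on LB, her even splits reflect her plates.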